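A step chosen for one task can also alter molecules in ways that pass unnoticed.

Hot thiolate is used to strip methyl groups from sulfur. With two such sulfurs on linked aromatic rings, it can instead expel one and close a new ring, possibly because that ring is aromatic. The product's NMR pattern resembles the intended one.

Cell lysate is used to make proteins, but can also phosphorylate them. Where heavy phosphorylation protects against destruction, this head start makes a protein seem less degradable in a later assay.

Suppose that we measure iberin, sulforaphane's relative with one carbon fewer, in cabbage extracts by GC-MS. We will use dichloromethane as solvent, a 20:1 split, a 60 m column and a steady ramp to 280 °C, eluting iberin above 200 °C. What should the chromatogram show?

A fragile molecule will spend minutes in a hot separation step. Anything converted along the way is subtracted from the original and recorded as something else.

| Case | Intended task | Extra change |
|---|---|---|
| Thiolate | Demethylation | Sulfur loss |
| Lysate | Protein synthesis | Phosphorylation |
| Column | Separation | Possible iberin breakdown |

Suspect a diminished iberin peak preceded by a hump, since product formed at different points arrives at different times. Unlike phosphorylation, this cannot be undone afterwards.

Sulforaphane does decompose in hot columns, and checking only its product's normal peak misses the loss. For iberin, settle the suspicion by running a pure standard in full scan and examining the spectra ahead of its peak. Compare the ramp with an oven held at 150 °C until elution finishes, which should shrink any hump. Start with sulforaphane's other settings: a 225 °C inlet, 20:1 split and 250–290 °C transfer line.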